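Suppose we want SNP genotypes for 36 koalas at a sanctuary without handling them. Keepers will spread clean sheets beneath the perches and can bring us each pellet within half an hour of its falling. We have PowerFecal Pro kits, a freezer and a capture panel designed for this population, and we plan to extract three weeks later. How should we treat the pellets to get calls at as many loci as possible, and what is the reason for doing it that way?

A genotype is called when enough koala DNA from a locus survives storage, extraction and capture to be read. Pellets also contain microbial and dietary DNA, so total yield cannot judge a preparation. Use uncalled loci divided by targeted loci.

That fraction depends heavily on handling. Freezing an untreated pellet and shaving it later leaves about two thirds uncalled. Freezing only a wash of the fresh pellet leaves about a sixth, close to tissue. The procedure follows from this.

1. Within two hours of defecation, place an intact pellet in a 5 mL tube with 800 µL of CD1 lysis buffer.
2. Invert 10 times, remove the pellet and immediately freeze the liquid at −20°C.
3. Within a month, take it into the kit's first step, incubate for one hour at 65°C and vortex for seven minutes at maximum speed.
4. Finish extracting, elute in 100 µL and concentrate to 50 µL.

The benefit is consistent, but its cause is unsettled. Washing may free surface host cells into fairly clean liquid, or some of the gain may come from not freezing the whole pellet. Nobody has established whether shaking or removal matters, so do both for all 36 animals.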